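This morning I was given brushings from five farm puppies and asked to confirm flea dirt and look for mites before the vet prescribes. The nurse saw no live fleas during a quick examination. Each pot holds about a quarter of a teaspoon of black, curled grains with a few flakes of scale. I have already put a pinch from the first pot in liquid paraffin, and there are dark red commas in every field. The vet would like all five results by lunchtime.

Calling these slides inadequate and sending for more tests would delay an answer that is already in front of me. Microscopy does let flea dirt slip through when a coat yields only one or two fragments, easily lost among the scale. For such samples I would save half for wet blotting paper and accept a positive from either test.

These pots, though, are full of grains, and the first slide has characteristic particles wherever I look. With moderate or heavy contamination, either test is usually enough. A red halo could not change that puppy's result, and I need slides for the mites anyway.

I'll carry on with paraffin mounts for the other four, using thin layers so that nothing is buried. I'll lower the condenser, keep the light moderate and cover each slide in rows at ×40. I won't judge the pots by eye, since soil can look similar, but dark red, comma-shaped or round particles under the lens will settle it. Then I'll finish searching for mites and eggs and send the results through.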